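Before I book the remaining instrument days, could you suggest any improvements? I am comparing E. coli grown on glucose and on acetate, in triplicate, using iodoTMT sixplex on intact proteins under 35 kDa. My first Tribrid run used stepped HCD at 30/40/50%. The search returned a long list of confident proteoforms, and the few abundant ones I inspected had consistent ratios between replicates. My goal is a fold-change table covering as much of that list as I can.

First, take your cysteine-containing identifications and count how many have all six reporters. Do not be surprised if it is only a quarter. The energy that breaks an intact protein into informative pieces is usually too low to free its reporters, and good ratios in a few spectra say nothing about how many others are missing channels.

For the remaining days, trigger two scans from each precursor. Use 25% CID to establish what it is and 80% HCD to read the tags, both as normalized energies. Your identification list will probably shrink by nearly a third, while your fold-change table should roughly double.

It will still have gaps. Estimate its length by multiplying identifications by the share containing cysteine, around 0.4 in bacteria, and by the share of those with every reporter, around 0.6. That leaves about a quarter of the whole list, perhaps a third with well-balanced channels. The energies have not been widely optimized, so repeat your count after one injection before committing the rest.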